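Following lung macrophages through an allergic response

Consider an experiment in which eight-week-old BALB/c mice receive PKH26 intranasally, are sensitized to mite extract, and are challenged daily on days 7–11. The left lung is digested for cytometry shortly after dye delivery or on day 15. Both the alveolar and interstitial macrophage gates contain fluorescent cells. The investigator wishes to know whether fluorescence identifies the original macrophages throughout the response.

Checking only the first and last harvests can overstate specificity, because dendritic cells may acquire label transiently during challenge while monocytes and granulocytes remain negative.

Add harvests on days 8 and 12, with three or four labeled mice per allergen and saline group and an undyed allergen control. These dates are reasoned estimates. Identify dendritic cells by low CD68 before examining dye, and report labeled numbers and fractions. If they exceed controls, repeat the macrophage analysis with stricter exclusion. Interstitial labeling is compatible with successful dosing and should be measured against its own baseline.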